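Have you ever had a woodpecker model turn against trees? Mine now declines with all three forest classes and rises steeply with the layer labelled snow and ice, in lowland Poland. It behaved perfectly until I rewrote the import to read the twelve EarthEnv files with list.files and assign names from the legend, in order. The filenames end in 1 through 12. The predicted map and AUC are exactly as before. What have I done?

You've almost certainly put the right names on the wrong layers. list.files sorts alphabetically, so the files arrive as 1, 10, 11, 12, 2, 3 and so on, while your legend runs from 1 to 12. The model still gets the same data, which is why the map and AUC haven't moved.

In that order, your "snow and ice" is class 7, cultivated and managed vegetation. The evergreen broadleaf, deciduous broadleaf and mixed tree labels are really snow and ice, barren ground and open water. The true deciduous broadleaf and mixed tree layers are hiding under the herbaceous and cultivated labels, and only needleleaf trees, class 1, kept the right name. Printing data.frame(basename(files), legend_names), with your own object names, will confirm it.

To fix it, build the paths explicitly with files <- file.path(folder, paste0("consensus_full_class_", 1:12, ".tif")), adjusting the prefix to match yours, and then stack and name them. Alternatively, pass your existing list through gtools::mixedsort. Plot a couple of layers afterwards, since snow should be essentially zero throughout and the big forests should be obvious.

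Then refit and regenerate the response curves, importance scores and any saved extractions. Don't predict from the mislabelled model onto the corrected stack, because layers are matched by name and that really would spoil the map.

The corrected curves should match your old ones, including that steep rise with cultivated land. It is plausible for a bird of orchards and farmland edges, such as Syrian or green woodpecker, but for a forest specialist I'd check whether the records cluster near villages and roads.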